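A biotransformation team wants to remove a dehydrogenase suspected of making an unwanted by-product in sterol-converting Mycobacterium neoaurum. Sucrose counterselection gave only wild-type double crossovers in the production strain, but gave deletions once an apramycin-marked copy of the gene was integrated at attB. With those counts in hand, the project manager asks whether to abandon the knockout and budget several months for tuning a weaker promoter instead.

The budget depends on whether a null can grow, so work out whether the counts answer that question. Among double crossovers,

odds of recovering a deletion = B × W × S × V.

B is the odds that recombination resolves toward deletion. W is the mutant's relative expansion among wild-type siblings, S is its relative survival on sucrose, and V is its relative ability to form colonies on ordinary medium.

Abandoning the knockout assumes that V is near zero. The data show only that the whole product is small and that a second copy raises it. Rescue of W or S would look the same, however many colonies were screened. How often viable mutants are missed this way is unknown, so V needs its own test, starting after the deletion has been made.

1. Confirm that the deleted strain's only intact copy is at attB.
2. Transform it separately with equal amounts of two kanamycin-marked vectors for that site, one empty and one carrying the gene.
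3. Select with kanamycin alone, on solid production medium at the process temperature, and wait for late colonies.
4. Screen for apramycin sensitivity, since cells with both markers probably keep the gene. Establish by PCR and Southern blot that candidate nulls have no intact copy.
5. Calculate R = (verified empty swaps per microgram) / (verified gene-carrying swaps per microgram).

Both transformations share uptake and exchange efficiencies, so R roughly reflects V.

If R is near one, keep the knockout plan, because the mutant now exists. Passage it without antibiotic, screen for vector loss, measure growth and by-product, and complement any phenotype. If only the control swaps in, essentiality is well supported and promoter tuning is justified. If nulls are very rare, sequence them for suppressors before adopting one. If neither vector swaps in, R is undefined and regulated depletion must decide. Hold the budget decision until then.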